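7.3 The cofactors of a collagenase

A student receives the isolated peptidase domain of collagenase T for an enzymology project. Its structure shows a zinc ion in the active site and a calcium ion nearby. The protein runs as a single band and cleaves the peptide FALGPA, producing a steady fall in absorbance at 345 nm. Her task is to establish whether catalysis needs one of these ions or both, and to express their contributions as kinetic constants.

Removing a metal and returning it is informative only if removal leaves the protein able to reload. The choice of chelator therefore governs the experiment. Phenanthroline appears ideal because it takes zinc and spares calcium. Yet overnight exposure at 10 mM irreversibly abolishes about half of this domain's activity, and neither metal nor their combination repairs the loss. The reason is unknown. EDTA inactivation can be reversed, provided zinc and calcium are returned together.

1. Keep one portion in 10 mM EDTA overnight at 4 °C, and a mock portion without it.
2. Desalt each into 250 mM Tricine, 400 mM NaCl, pH 8.2, and adjust to 0.1 mg/ml.
3. Divide each among four tubes containing no supplement, 10 µM ZnCl₂, 10 mM CaCl₂, or both salts. Allow 30 minutes at 4 °C.
4. Measure initial rates at 25 °C in corresponding buffers, with about 10 µg/ml enzyme and 0.03 to 3.5 mM FALGPA. Also assay stripped enzyme in 1 mM EDTA.
5. Collect triplicates, repeat independently, and fit v = Vmax[S]/(Km + [S]).
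6. Express each Vmax relative to the mock with both salts. Gel-filtered enzyme may be only half active, so an unsupplemented reference can double the apparent recovery.

Expect either ion alone to achieve little, while the pair raises Vmax roughly fourfold with little change in Km. One enzyme dilution should cover this range. The stripped sample will remain appreciably active, perhaps because a closed conformation shelters some metal. The lowest rate, under a quarter of the reference, should come with EDTA present during turnover.

These expectations apply to the isolated domain, this peptide and overnight treatment, and are not established for full-length enzyme or collagen. Experience also varies between laboratories. Check it by taking a small aliquot through all four additions after each chelator.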